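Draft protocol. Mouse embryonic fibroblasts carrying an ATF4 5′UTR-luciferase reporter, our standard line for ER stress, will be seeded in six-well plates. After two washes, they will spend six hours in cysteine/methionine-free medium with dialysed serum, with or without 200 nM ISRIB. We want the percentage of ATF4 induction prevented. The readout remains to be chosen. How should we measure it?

Comments. Amino acids carried in by serum are little concern, since yours is dialysed.

The convenient readout, however, is indirect and borrowed from another stress. An indicator moved to new conditions may lose range or miss influences on its target, and so fall silent while the target persists.

Choosing luciferase could therefore inflate your percentage. In HEK293T cells starved this way, ISRIB fully blocks the weakly induced reporter but only partly reduces ATF4 protein, despite their agreement under ER stress. The cause is unresolved, and in fibroblasts this is only a suspicion, which you can test as follows.

1. Prepare fed, starved and tunicamycin-treated wells, each with and without ISRIB.
2. Harvest for luciferase and an ATF4 blot at the same time.
3. Confirm that each induction clearly exceeds replicate noise.
4. For each readout, divide the drop with ISRIB by the rise with stress.
5. Report both, taking your ATF4 percentage from the blot.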